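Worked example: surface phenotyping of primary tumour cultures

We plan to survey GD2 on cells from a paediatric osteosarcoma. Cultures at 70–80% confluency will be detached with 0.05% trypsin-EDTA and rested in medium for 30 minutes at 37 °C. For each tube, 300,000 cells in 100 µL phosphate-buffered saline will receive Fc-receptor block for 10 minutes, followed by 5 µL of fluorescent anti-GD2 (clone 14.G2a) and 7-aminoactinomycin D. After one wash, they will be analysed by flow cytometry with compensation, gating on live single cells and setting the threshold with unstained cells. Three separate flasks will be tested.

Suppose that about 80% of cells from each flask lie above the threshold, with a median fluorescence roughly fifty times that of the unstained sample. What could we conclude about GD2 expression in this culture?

Follow one of your cells out of the flask. For a few minutes trypsin clips its surface proteins, but GD2 is a glycolipid and offers nothing to cut. The cell rounds up and spends half an hour in warm medium, too briefly for normal turnover to change its ganglioside pool much. It then sits in saline and Fc block, and meets the antibody with essentially the GD2 it had in culture. If its membrane fails along the way and it becomes sticky, it takes up 7-aminoactinomycin D and is excluded.

The antibody may also encounter GD3 or GM1 on that surface. However, 14.G2a recognises a head group containing both the terminal N-acetylgalactosamine and the two linked sialic acids. GD3 lacks the former, while GM1 has only one sialic acid and an extra galactose. These would need to retain a great deal of antibody through the wash to give a fiftyfold shift, which is implausible for this clone.

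Your unstained threshold does omit nonspecific binding and antibody left after one wash. On live, blocked cells, that might raise background roughly a few fold, affecting the dimmest cells and the exact percentage, but falling far short of fiftyfold.

You can conclude that most viable cells in this culture, about 80%, display surface GD2, with strong staining that is consistent across flasks. That describes this culture at the passage tested, and the proportion in the original tumour could differ.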